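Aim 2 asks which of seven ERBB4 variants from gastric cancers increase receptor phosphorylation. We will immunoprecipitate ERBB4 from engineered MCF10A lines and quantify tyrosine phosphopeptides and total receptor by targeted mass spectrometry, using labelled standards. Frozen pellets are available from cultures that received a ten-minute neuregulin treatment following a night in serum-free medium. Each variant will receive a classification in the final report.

Classification will rest on fresh cultures deprived of EGF for eight days. The frozen pellets may yield positives, but cannot exclude activation: that treatment can leave an activating variant phosphorylated to the same extent as wild type, however accurately it is measured.

Early-passage variant, wild-type, vector and S303F lines will be maintained in EGF-free medium containing 10% serum and the remaining supplements. Half the dishes will receive 50 ng/mL neuregulin-1β from day 0, and all will be fed together.

The endpoint is day 8 phosphopeptide abundance per unit of total ERBB4, divided by the corresponding wild-type value. Total receptor and parallel growth in identical media will also be reported. A reproducible elevation will be classed as activating. Negative calls require separation of the known activator S303F in that batch and follow-up in a second cell model. Variants with only a negative acute result will remain undetermined.

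Support for this duration is limited, so we will first confirm that S303F separates from wild type on our instrument.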